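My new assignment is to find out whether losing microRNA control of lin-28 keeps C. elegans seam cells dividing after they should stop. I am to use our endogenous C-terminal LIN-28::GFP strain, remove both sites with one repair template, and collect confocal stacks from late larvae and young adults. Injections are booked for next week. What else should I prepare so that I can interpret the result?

The signal in my stacks will come from accumulated fusion protein, but any extra divisions will depend on how much LIN-28 activity persists. In this strain, the deletion gives roughly four to five times the late larval signal without visibly retarding development. Untagged worms with that deletion are retarded. I could easily dismiss two important sites, and a parental western blot would give no warning.

So I need the same template injected into untagged worms, with both parents retained. The tagged pair will give me a fluorescence ratio in stage-matched seam cells, and the untagged pair will give me blind division scores. I will also use RT-qPCR to check for comparable mRNA increases and to compare parental let-7, which rises when LIN-28 activity falls.

My bet is that GFP blunts the protein itself, though finding less fusion than native protein in seam cells at the critical stage would move me towards a local shortage. That finding would leave my strain list unchanged. I will inject both backgrounds next week and draw the division result from the untagged worms.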